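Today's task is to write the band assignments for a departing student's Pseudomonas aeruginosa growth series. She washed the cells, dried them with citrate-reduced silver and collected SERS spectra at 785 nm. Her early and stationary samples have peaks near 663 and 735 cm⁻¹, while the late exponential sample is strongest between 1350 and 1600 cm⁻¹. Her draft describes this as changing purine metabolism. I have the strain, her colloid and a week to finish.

A spectrum like hers forms when cells dry, apparently releasing their contents, and the released molecules compete for silver. Washing only removes what was already outside. The middle sample could thus be mostly pyocyanin, and calling it purines would invent a metabolic story. Even a greener stationary flask would not argue against this, because pigment builds up in broth on a different schedule.

First I will record pyocyanin and nucleobase standards on her colloid. I expect pyocyanin near 1350, 1560 and 1600 cm⁻¹, and guanine-, adenine- and uracil-related bands near 663, 735 and 799 cm⁻¹, but the whole pattern must agree.

Then I will repeat the 3-, 6- and 24-hour harvests in triplicate on three days, matching them at optical density 0.3 and confirming by plating. Unequal loading can change which molecule wins, and rescaling cannot repair that.

Finally, I will check blank colloid, medium, filtered last wash and undried cell–colloid supernatant. If only dried cells give the bands, I will report probable release during drying, noting that the intracellular origin remains inferred.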